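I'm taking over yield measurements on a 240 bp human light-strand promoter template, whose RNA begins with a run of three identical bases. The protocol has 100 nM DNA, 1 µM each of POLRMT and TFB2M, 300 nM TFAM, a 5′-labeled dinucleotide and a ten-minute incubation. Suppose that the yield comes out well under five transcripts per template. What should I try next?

I could add protein or wait longer, but those settings are already reasonable. The ingredient justified only by its match to the template is the primer, and it lies within a repeat. An oligo that small may bind correctly and still be extended out of step, or into something the enzyme abandons.

That is what this dinucleotide does. It slips with the repeated nucleotide, and it can pick up the +4 nucleotide early and go no further. Since I count only labeled full-length RNA, I would see a feeble promoter and might repurify three sound proteins. How much of a shortfall this would explain isn't established.

The tempting repair is a trimer ending on the first different base. Yet +2 to +4 is exactly that dead-end product, and it primes poorly even when supplied ready-made. The one that works is the 5′-phosphorylated +1 to +3 homopolymer, a fact I couldn't have deduced. That will be my first change. I'll look for no ladder with the repeated nucleotide alone, one added base with the +4 nucleotide alone, and proper run-off with all four, then titrate it to a plateau.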